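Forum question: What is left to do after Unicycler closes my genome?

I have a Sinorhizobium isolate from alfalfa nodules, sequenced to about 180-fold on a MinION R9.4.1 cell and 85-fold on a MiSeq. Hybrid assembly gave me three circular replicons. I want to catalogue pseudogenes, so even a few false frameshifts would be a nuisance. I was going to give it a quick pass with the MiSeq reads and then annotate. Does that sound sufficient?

Best answer: Put medaka ahead of that MiSeq pass. With short reads alone you can expect a few dozen leftover errors, and with medaka first you can often get down to single figures.

People tend to drop medaka because its immediate output looks terrible: an assembly with tens of mistakes comes back with thousands. But those are largely wrong homopolymer lengths, which your MiSeq data will clean up. In exchange, it appears to fix places where short reads map ambiguously, such as repeated insertion sequences. That explanation is plausible but unproven. Either way, only the last file in the pipeline counts.

Here is what I would do.

1. Map the MiSeq reads and look for coverage holes on all three replicons. Your average is fine, but new indels can survive wherever depth collapses.
2. Look up your basecalling model and give the assembly one pass of medaka with the corresponding model. You can skip Racon, and you certainly shouldn't run it afterwards.
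3. Feed the result to NextPolish with your short reads. One round is often enough, though I would do four. POLCA, also run four times, is a reasonable swap. Don't use Pilon or ntEdit here, since they may not undo what medaka introduced.
4. Separately, put the original Unicycler contigs through the same NextPolish rounds.
5. Find the differences between those two end products with MUMmer, and view both kinds of reads at each one. Concentrate on repeats, homopolymers and your candidate pseudogenes.

Please don't annotate straight after step 2, or you will get a pile of false frameshifts. Also take steps 4 and 5 seriously, because this advice rests on limited evidence from a different organism, and polisher rankings shift between datasets and possibly between versions.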